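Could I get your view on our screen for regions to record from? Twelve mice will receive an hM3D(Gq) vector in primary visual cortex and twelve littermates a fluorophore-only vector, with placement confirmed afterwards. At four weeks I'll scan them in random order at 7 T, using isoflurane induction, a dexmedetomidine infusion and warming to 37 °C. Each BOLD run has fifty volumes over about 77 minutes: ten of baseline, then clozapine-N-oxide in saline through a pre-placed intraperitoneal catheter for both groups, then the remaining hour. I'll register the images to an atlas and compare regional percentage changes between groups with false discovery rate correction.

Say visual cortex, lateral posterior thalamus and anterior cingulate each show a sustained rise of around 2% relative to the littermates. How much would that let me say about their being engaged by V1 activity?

My first thought is whether the injection itself could raise BOLD. Roughly 0.1–0.3 ml entering the abdomen might disturb blood pressure or arousal for a few minutes, but there is no needle prick, and the littermates receive the same fluid. To explain your result, that disturbance would have to last most of an hour and differ by vector, which seems very unlikely. The same comparison covers off-target effects of clozapine formed from the drug, along with sedation drift.

Next I compare the clocks. Each volume takes about 92 seconds, giving 15 minutes of baseline. Chemogenetic activation should build over roughly 10–30 minutes and outlast the scan, so forty volumes sample it comfortably. Dexmedetomidine constricts vessels and may alter the amplitude, but the infusion maintains sedation, and 2% is a plausible response at 7 T, well below the haemodynamic ceiling.

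With expression confirmed in V1, I would conclude that driving V1 engages these regions under sedation. Lateral posterior thalamus and anterior cingulate both receive visual cortical input and are sensible recording targets. The scan cannot separate direct from relayed recruitment, or synaptic input from local spiking, which your recordings can go on to address.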